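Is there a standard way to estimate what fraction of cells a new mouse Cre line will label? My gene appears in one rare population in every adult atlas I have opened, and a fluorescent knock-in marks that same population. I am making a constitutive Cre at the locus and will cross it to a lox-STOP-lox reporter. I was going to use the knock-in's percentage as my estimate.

Check the gene at every early embryonic stage before quoting a percentage. Find transcriptomes for oocytes, zygotes, 2-, 4- and 8-cell embryos, morulae and blastocysts, then continue across implantation and early post-implantation. Read each separately, since a negative blastocyst excludes neither an earlier nor a later burst.

Your knock-in reports recent transcription. Cre also marks all the progeny of cells that recombined long ago. The gap can be a hundredfold or more: Tnfrsf17 (BCMA) is limited to rare antibody-secreting cells in adults, but flickers on in 4- to 8-cell embryos, and constitutive BCMA-Cre lights up the entire animal. That example depends on one line and a sensitive reporter, so treat early transcripts at your locus as grounds to anticipate broad or patchy labeling, then test it.

Use the first litter, comparing blood and non-lymphoid organs with reporter siblings that lack Cre. Broad fluorescence restricted to carriers suggests embryonic recombination. Fluorescent noncarriers suggest parental germline activity or maternal carryover. If the gene fires early, keep the direct reporter or validate adult-induced CreERT2 against uninduced controls.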